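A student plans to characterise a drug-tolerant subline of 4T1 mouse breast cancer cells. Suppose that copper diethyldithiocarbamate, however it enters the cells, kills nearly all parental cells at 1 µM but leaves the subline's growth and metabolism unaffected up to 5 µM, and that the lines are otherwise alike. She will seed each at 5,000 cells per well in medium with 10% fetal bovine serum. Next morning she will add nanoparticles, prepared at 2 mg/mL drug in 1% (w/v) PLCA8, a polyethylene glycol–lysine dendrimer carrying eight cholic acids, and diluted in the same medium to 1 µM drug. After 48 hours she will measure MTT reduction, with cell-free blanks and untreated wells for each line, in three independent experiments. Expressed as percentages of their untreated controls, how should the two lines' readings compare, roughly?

With a molecular weight of about 360, the drug stock is roughly 5.6 mM, so reaching 1 µM takes a dilution of about 5,600-fold. The wells then contain 0.36 µg/mL drug and 1.8 µg/mL PLCA8.

Cholic acid is a detergent, so the carrier could in principle damage both lines or make the tolerant one more permeable. However, it supplies only around 1–2 µM of tethered cholate, whereas bile acids generally need hundreds of micromolar or more to disrupt membranes. Serum buffers that activity further, and the subline's tolerance holds regardless of the route of entry.

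Dilution could also loosen the particles, releasing a hydrophobic drug that might stick to plastic or bind serum. Albumin, at roughly 30–40 µM, should mostly keep it dispersed and able to exchange into cells over 48 hours. A large loss would spare some parental cells, but nothing here suggests one. Release cannot raise the concentration to the subline's 5 µM limit.

Finally, the copper complex is coloured and redox-active, so it might disturb the MTT reading. At 1 µM, its absorbance is only about 0.01 per centimetre even at its peak near 435 nm, and less at 570 nm. It is also far outnumbered by MTT, at roughly 1 mM, and the cell-free blanks cover background.

The tolerant subline should therefore read close to 100% of its untreated control, while the parental line should read near background, roughly 0–10% of its own control.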